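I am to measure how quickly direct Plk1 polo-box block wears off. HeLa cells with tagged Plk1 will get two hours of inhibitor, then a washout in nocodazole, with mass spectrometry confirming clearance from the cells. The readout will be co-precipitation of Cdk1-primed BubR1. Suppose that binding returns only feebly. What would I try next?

Leftover compound is the obvious suspect, but the clearance measurement covers that. What bothers me is that the readout also needs a pathway linked to the target, and inhibiting one can drag down both. High doses of Smad6, a BMP inhibitor, similarly suppress Nodal responses in sea urchin embryos, probably through related machinery.

Plk1 helps activate Cdk1, so I could mistake missing docking sites for lingering block. During treatment, BubR1 recovery can sink by a third to over half without competition, even with nocodazole and okadaic acid, probably by that route. Labs differ on this, and persistence after washout is only my guess.

I would next follow phosphorylated PBIP1, which Plk1 primes itself, per unit of bait, checking its shifted form in every input. I would also run the time course with a verified compound-resistant bait. If BubR1 stays low there too, that deficit cannot be direct block.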